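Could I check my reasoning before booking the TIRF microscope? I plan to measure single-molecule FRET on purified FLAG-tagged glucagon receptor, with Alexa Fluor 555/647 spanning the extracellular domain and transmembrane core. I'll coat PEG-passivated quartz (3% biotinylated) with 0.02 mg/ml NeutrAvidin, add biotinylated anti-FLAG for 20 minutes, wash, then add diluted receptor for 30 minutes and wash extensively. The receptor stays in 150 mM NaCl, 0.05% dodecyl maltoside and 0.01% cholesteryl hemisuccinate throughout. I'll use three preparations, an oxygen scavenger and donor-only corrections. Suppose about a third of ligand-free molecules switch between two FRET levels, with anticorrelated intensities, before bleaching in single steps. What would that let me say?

Let me work through what could produce those traces. Single-step bleaching of each dye means you are probably watching one donor and one acceptor, which argues against aggregates. Anticorrelation means the amount of energy transferred is changing, since focus drift or laser fluctuations would move both channels together. The antibody tether, PEG and continuous detergent are a reasonable way to keep the receptor intact and off the quartz.

The alternative I'd think about is Alexa 647 blinking, because a dark acceptor also makes the donor brighten, and removing oxygen can lengthen dark states. But ordinary blinking drops the corrected FRET to about zero, the same level you see after the acceptor bleaches. Your donor-only corrections let you recognise that directly, and Trolox in the imaging buffer will suppress it. Switching between two levels that are both clearly above that floor isn't explained by blinking.

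As for the other two thirds, they could be staying in one state, switching faster than your frames, or bleaching before they move. One third is therefore the fraction you caught switching.

So, with two nonzero levels reproduced across your three preparations, you could say that ligand-free glucagon receptor in this detergent interconverts between at least two conformations, with the extracellular domain moving relative to the core. You could also report the FRET values, occupancies and dwell times for the switching molecules. I'd book the microscope.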